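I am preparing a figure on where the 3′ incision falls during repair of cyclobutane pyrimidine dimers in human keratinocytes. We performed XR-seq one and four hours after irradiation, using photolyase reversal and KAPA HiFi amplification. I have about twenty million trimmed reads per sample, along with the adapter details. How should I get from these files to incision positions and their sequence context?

Above all, check whether the genome immediately after your reads spells the first three bases of your 3′ adapter. Fragments that escaped ligation can be amplified by KAPA HiFi if the primer finds similar bases within the insert. These are then trimmed as adapter. The read maps cleanly but stops roughly three or more nucleotides early, beside what looks like a nuclease recognition motif.

Work through each sample as follows.

1. Align while permitting mismatches. Score each length as its read count times its peak positional dipyrimidine frequency, and place boundaries where the score collapses. Expect about 22–30 nucleotides. This window will still admit truncated reads.
2. Extract three reference bases beyond each 3′ end. For minus-strand reads, take the lower-coordinate flank and reverse complement it.
3. For every length, compute enrichment as the matching fraction divided by p1 × p2 × p3, the background frequencies of the three adapter bases. An excess concentrated around 20–24 nucleotides points to mispriming, and it can exceed tenfold.
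4. If you see enrichment, remove every matching read, however long, before counting incisions. Adding three bases back would only guess at the cut. Without enrichment, leave the reads alone.
5. Look at matches to just the first two adapter bases. Some excess may linger, but removing them wastes many good reads for little benefit. Keep them, and be wary of adapter-like motifs.
6. Filter background sites identically. About 1–2% of real cuts match by chance, and their loss would otherwise resemble biological avoidance.
7. Select reads whose only mismatch is cytosine to thymine, which marks deamination at the dimer, and plot its position by length. Most lesions should sit 4–10 nucleotides from the 3′ end. An excess at 1–3 in short reads should diminish after filtering.

Then draw your figure, scrutinizing any strong motif that survives. Describe the excluded reads as probably misprimed, since this cannot be proved for an individual read.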